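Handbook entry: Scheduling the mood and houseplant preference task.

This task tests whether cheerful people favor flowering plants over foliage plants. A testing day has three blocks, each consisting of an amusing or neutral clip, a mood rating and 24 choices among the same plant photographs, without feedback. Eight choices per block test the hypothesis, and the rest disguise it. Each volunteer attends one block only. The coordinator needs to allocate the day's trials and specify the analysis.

1. Confirm attendance from the booking sheet. Mood effects on choice can dwindle when the same person goes through successive clips and blocks, even while ratings hold up. Here, every block is its volunteers' first, so that decline cannot arise.
2. Keep eight hypothesis trials in every block, because moving them earlier in the day gains nothing.
3. Randomize volunteers to clips within each block, so that time of day is not confounded with mood.
4. Pool all three blocks and compare groups as usual, allowing for repeated choices by each person, since everyone contributes an initial response.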